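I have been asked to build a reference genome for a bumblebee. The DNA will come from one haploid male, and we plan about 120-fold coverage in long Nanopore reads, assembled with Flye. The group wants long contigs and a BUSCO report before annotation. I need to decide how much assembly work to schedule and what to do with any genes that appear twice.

My first question is whether to allow time for several assemblies. That matters when a heterozygous diploid assembles into separate allelic contigs and one purge_dups pass leaves too many behind. In small tunicate genomes with deep Nanopore coverage, repeatedly removing the reads of those contigs and reassembling clears the flagged copies, and contiguity usually improves in the early rounds.

But this male is haploid. He carries one set of chromosomes, so there is no second allele to form a redundant contig. Having plenty of coverage doesn't change that. If two contigs resemble each other, they probably hold real repeats or duplicated genes, and throwing out their reads could erase sequence that belongs in the reference.

The ordinary workflow therefore fits. I will run Flye once with all the reads, polish, screen for contamination, and report contig N50 alongside BUSCO completeness and duplication. Genes that appear twice will stay in as probable real copies. I am scheduling one assembly and sending it on to annotation.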